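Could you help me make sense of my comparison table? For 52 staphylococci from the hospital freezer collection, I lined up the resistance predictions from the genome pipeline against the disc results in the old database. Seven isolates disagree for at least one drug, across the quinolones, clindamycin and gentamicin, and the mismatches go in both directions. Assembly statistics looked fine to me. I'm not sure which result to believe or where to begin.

Believe neither yet, and begin by repeating the discs on those seven. With mismatches in both directions across unrelated drugs, my first suspicion is the old records, or that the isolate sequenced isn't the one originally tested. Good assembly statistics won't reveal a swapped tube.

While the cultures grow, check identifiers and compare the genome's species with the database entry. Several mismatches in one isolate suggest a swap or mixed stock, whereas repeated mismatches for one drug suggest interpretation. Reinterpret any recorded zones using current breakpoints, and check that I wasn't counted as resistant, since EUCAST now reports wild-type staphylococci as I for levofloxacin.

Next, consider what the pipeline looks for. Quinolone resistance usually comes from mutations in gyrA and grlA (parC), which gene-only searches miss and which many tools cover poorly outside S. aureus. For clindamycin, an inducible erm gene gives a susceptible disc result unless a D-test was done, while msrA alone doesn't confer resistance. For gentamicin, look for an intact aac(6')-aph(2'') gene, because pipelines sometimes count other aminoglycoside genes that spare it. Plasmid loss in storage or a gene missed in assembly is less likely, but ermC sits on small plasmids and is prone to both.

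Streak each stock for purity, confirm the species, and test any different colony types separately. Include S. aureus ATCC 29213, a couple of concordant isolates and a D-test, with erythromycin and clindamycin 12 to 20 mm apart, edge to edge. Save material for DNA from the same subculture.

If the new result matches the genome, use it and record the old one as not reproduced. If it matches the database, run a second tool such as AMRFinderPlus with the appropriate organism setting, and map the raw reads to the relevant genes. For anything left, get a broth microdilution MIC and resequence that subculture. Go straight to a levofloxacin MIC for any S. pettenkoferi that has gyrA and parC mutations but passed a norfloxacin screen, since its zones are normally so large that a resistant isolate can clear the 17 mm cutoff even on repeat. Report both the original and resolved agreement, since you mainly retested the mismatches.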